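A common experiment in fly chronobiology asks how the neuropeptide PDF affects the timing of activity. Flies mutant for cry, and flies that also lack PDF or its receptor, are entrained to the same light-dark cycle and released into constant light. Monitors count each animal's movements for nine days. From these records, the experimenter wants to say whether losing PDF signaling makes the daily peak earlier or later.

Flies without CRY still see, so write each genotype's peak time as a function of light intensity, I. The control phase is nearly constant, C(I) ≈ C. The double-mutant phase, M(I), can move by many hours, for unsettled reasons. The measured shift is

D(I) = ((M(I) − C(I) + 12) mod 24) − 12.

Subtracting a constant cannot cancel the dependence on I. One intensity therefore gives one point on a curve that may run from delay to advance, and replication there only sharpens that point.

It follows that you must sample the curve. Run about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, with identical entrainment and temperature. Because double-mutant rhythms fade within four or five cycles, take each fly's fitted cosine peak on day two. Use circular means for M and C, and bootstrap flies to test whether D changes with I. Add intermediate intensities where jumps approach twelve hours.

M also contains drift from a shorter period, so report period and rhythmicity. Repeat the series, and claim a general direction only if D keeps its sign throughout.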